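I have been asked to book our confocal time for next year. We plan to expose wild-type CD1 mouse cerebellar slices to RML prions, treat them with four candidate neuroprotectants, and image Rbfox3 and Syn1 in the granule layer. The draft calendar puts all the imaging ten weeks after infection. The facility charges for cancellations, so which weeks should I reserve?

Week ten would leave me imaging slices with no detectable loss to prevent. In these cultures, prion load levels off near day 77, but both markers fall detectably below age-matched controls only around day 140. I need a pilot first, using two preparations at our dose, with untreated infected slices, uninfected-homogenate controls and infected slices given a known anti-prion compound. I will book sessions after days 84, 112, 140 and 168, mostly the last two. For the screen, I will pencil in days 140–168 and commit once the pilot shows loss and rescue.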